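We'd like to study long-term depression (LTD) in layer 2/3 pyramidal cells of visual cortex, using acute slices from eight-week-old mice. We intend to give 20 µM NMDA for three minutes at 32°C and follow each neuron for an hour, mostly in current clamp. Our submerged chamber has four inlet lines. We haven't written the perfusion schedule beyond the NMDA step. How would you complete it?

Plan the end of the pulse carefully, because you are putting a drug into tissue that releases it slowly, and evoking a response that promotes itself. That combination can leave cells driven long after the valve has closed.

Cortical NMDA receptors, like hippocampal ones, lose their magnesium block as the cell depolarizes, so residual NMDA could prolong the current. If you just rinsed, you might lose the most responsive neurons and measure LTD in an unrepresentative remainder.

This is probably why some CA1 neurons in young adult mouse slices never recover from 20 µM NMDA for three minutes followed by washout alone. I can only suspect the same of your cortical cells, but I would start from the hippocampal schedule, which preserves LTD there. Record the baseline at 3 mL/min in artificial cerebrospinal fluid containing 1.3 mM magnesium and 1 mM ascorbate. Apply NMDA in that solution, switch immediately to a primed line of the antagonist APV at 100 µM for five minutes, and then return to the baseline solution. Pilot this against plain washout and APV alone, counting failures to repolarize in each group. If the method transfers, chased cells should regain their resting potential and show more depression than the APV-only controls.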